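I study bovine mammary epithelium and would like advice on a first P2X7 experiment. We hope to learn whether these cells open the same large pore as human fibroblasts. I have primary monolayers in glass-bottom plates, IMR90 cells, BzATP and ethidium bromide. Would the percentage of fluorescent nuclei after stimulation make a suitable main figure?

Order TO-PRO-3 and a selective P2X7 antagonist active at the bovine receptor before you start. The large pore should let in both ethidium and the bulkier TO-PRO-3, and one doesn't guarantee the other. Human corneal HCLE monolayers end up about as ethidium-positive as fibroblasts, yet they respond later and show no detectable TO-PRO-3. That is established for HCLE, and you'll have to measure whether the dyes agree in mammary cells.

For both your cells and IMR90, assign each dye its own vehicle, agonist, and agonist-plus-antagonist wells. Use 100 µM BzATP and image without interruption for 20 minutes at 37°C in 5% CO2. Exclude shedding cells, whose TO-PRO-3 staining doesn't represent the monolayer. Your figure should show time to first uptake beside percent positive.

The assay is working when IMR90 takes up both dyes and the antagonist suppresses them. Matching behavior in the bovine cells supports a canonical pore, whereas uptake unaffected by the antagonist shouldn't be assigned to P2X7. Should ethidium enter alone, withhold a verdict on the pore and state that TO-PRO-3 entry was undetectable under your conditions.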